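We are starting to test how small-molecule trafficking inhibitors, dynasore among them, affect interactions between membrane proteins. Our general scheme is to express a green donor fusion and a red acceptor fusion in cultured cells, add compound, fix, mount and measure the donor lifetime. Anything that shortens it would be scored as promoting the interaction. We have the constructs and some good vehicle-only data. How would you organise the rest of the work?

Qualify each compound optically before scoring it, because a fluorescent one mixes its decay with the donor's. Dynasore is a particular concern. Its green and red emission can withstand fixation, permeabilisation, borohydride and washing, fill the mounting medium, and bring eGFP's apparent lifetime down to about a third of normal. You would call that a strong hit. Giving the donor reference the same drug exposes the trouble without reliably removing it, since the contaminating proportion changes with expression and quenching.

Little is known about other doses or preparations, so use your exact protocol. Prepare compound and vehicle versions of three samples: no cells, untransfected cells and donor alone. View both raw channels. The counts a compound adds to untransfected cells, over the total in expressing cells, estimate its share f. Keep it only if f(τcell − τdrug) is small beside your anticipated change, which is about 0.2 ns for 10% FRET. Otherwise substitute knockdown or an inhibitor that passes.

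Finally, excite the donor in your hits with polarised light. From parallel and perpendicular acceptor intensities, calculate r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp), where G corrects for unequal detection efficiency. Distrust any hit whose lifetime falls while r climbs.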